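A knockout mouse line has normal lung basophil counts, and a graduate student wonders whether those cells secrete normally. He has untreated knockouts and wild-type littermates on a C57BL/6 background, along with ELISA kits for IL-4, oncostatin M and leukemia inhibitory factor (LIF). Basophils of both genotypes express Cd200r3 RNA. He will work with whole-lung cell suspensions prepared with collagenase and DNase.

**Most people would start with the anti-CD200R3 antibody Ba13. Why might that mislead him?**

RNA does not guarantee a working trigger. In digested lung, 1 µg/mL Ba13 may raise none of the three cytokines, for unknown reasons. Both genotypes would then look equally silent, hiding any real defect.

**What should he do instead?**

He should crosslink FcεRIα with 1 µg/mL MAR-1, using a million unprimed cells per well in 200 µL of serum-supplemented DMEM. Each genotype needs its own isotype and unstimulated wells. He should sample at 3 hours, when background is lower and all three cytokines are raised. By 24 hours, LIF no longer stands above controls.

**How can he tell whether to trust the result?**

The pattern is not consistent across laboratories, so he should first test both antibodies on wild-type cells. If only MAR-1 lifts IL-4 above isotype, his cell numbers and assay are adequate, and Ba13 is the likely problem. Proving that basophils made the cytokines still requires depleting or isolating them.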